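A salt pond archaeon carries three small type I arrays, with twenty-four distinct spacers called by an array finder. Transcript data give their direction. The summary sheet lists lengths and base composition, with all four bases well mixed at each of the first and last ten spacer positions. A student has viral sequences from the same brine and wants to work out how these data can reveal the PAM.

Begin with acquisition. The cell captures a stretch of viral DNA lying beside a PAM and stores it between repeats. If that stretch occupies positions s through e on the strand matching the spacer, a type I PAM ends at s − 1.

Annotation then estimates the stored stretch. With few repeat copies, it may include k repeat bases at the spacer's 5′ end. Each matches the virus about one time in four, giving roughly 0.75k extra mismatches, and the apparent start becomes s − k, swallowing the PAM.

Those bases would be the same in every spacer, however, producing nearly invariant terminal columns. Here both ends are well mixed. Thus k = 0, and the called spacers can be searched unchanged.

It follows that the student should align them at full length, discard poor matches and hits within arrays, and collect positions s − 10 through s − 1 and e + 1 through e + 10. Across nonredundant targets of different spacers, unselected positions approach background composition, while PAM positions stay enriched. That enrichment supplies a hypothesis for an interference assay.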